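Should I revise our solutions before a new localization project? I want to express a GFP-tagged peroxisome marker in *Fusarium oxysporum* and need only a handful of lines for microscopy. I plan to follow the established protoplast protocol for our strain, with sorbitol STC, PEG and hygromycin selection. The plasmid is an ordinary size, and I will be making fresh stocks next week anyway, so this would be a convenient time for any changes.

The standard choice is sorbitol STC, and its weakness is that it does not suit every fungus. In *Ilyonectria robusta* and *I. vredehoekensis*, 200 g/L sorbitol yields barely any transformants, so those species call for mannitol with 40% PEG4000. You are working with *F. oxysporum*, which transforms well in sorbitol, and your strain has an established protocol. Comparing sugars would spend protoplasts and plasmid on a problem you do not have. Make next week's stocks to the existing recipe, and run the transformation with your normal no-DNA control.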